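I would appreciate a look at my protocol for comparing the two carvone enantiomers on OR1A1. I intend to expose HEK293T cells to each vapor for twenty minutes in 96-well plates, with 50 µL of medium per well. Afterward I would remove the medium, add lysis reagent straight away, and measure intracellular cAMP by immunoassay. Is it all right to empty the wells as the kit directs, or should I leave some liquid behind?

Empty them as the kit directs. Low volume is a concern when living cells have to respond to vapor from beneath a thin layer, as in a GloSensor recording, where having 20 µL instead of 50 µL lowers the peak by around two thirds. Your cells will have their full 50 µL for the entire exposure. By the time you aspirate, they have made the cAMP you want to measure, and lysis follows immediately. Leftover medium would only dilute the lysate.

Include clean-air wells and cells without the receptor, and keep the exposure time the same for both enantiomers. Have the lysis reagent ready before the twenty minutes end. Aspirate gently from the edge so that you keep the cells, and add the specified amount of reagent at once, working through the wells in the order in which exposure began.

Convert the readings to cAMP using the standard curve, subtract the corresponding clean-air mean, and compare the receptor-dependent increases for the two carvones. Go ahead with the aspiration step as written.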